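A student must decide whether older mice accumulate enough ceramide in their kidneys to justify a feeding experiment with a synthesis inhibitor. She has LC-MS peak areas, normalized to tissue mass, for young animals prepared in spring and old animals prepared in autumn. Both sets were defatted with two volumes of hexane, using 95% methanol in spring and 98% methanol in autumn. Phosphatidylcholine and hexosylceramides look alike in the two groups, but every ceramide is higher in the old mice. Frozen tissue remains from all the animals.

**Question 1. Do these data justify the feeding experiment?**

They do not yet, because age is confounded with the water in the methanol. Relative to anhydrous methanol, ceramide signal falls by roughly a quarter with 2% water and by more than half with 5%. Identical kidneys could therefore appear to contain well over one and a half times as much ceramide in the autumn preparation.

**Question 2. Why are the steady control lipids and the consistent rise not reassuring?**

Phosphatidylcholine and hexosylceramides favor methanol at either water content, so they cannot reveal the loss, and normalizing to them will not repair it. Ceramides move toward hexane as a class, with no evident trend in chain length or saturation. A rise in every species is just what the solvent difference would produce.

**Question 3. How should she obtain a comparison she can act on?**

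She should first prepare pooled kidney extract in triplicate with 0%, 2% and 5% water, since the rough losses above have not been established for every tissue. Analyzing both layers gives each class's methanol share, f = M/(M + H), with the methanol and hexane amounts corrected for dilution and response. She should confirm that her standards track the native lipids and select the lowest water content that clears enough triglyceride. Usually 2% is a good starting point, as it already removes most triglycerides and cholesteryl esters.

She should then process both ages together, using one accurately prepared solvent batch.

1. She adds class-matched standards, including deuterated ceramide, to about 3 mg of tissue, then extracts and dries it.
2. She adds 2 mL of hexane and 1 mL of the chosen methanol phase.
3. She vortexes for three 30-second periods and centrifuges for five minutes.
4. She reserves the hexane and dries the bottom layer under nitrogen at 30°C.
5. She redissolves it, diluting less than for crude extract, and compares standard-corrected ceramide amounts.

Only an age difference that survives this repeat supports the inhibitor experiment.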